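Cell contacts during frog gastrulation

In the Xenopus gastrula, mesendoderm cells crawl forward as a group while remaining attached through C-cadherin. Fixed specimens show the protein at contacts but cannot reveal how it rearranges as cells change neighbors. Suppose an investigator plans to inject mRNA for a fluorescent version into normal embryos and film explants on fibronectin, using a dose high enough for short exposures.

An added cadherin should be disconnected from both neighboring cells and the cytoskeleton. Delete repeats EC2–EC4, and exchange the tail for the fluorescent protein, sparing the charged residues next to the membrane. Excess intact protein can impede movement, while removing adhesion alone mimics a dominant negative whose tail probably monopolizes catenins. The doubly shortened molecule can instead ride alongside native cadherin. Because support is limited to fish neurons, confirm that it colocalizes and co-precipitates with full-length C-cadherin, and that brightly labeled cells keep pace with unlabeled ones.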